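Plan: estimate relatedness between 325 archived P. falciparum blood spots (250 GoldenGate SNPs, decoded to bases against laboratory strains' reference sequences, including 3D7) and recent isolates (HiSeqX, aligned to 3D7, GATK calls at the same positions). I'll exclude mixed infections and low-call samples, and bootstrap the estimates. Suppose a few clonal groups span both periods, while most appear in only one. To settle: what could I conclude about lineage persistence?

Let's start with what GoldenGate was built for: reasonably clean, diploid human DNA, with three genotype clusters and a known mapping from signal to allele. We have haploid, AT-rich parasite DNA in old blood spots, mixed with human DNA. Haploidy helps, since excluding mixed infections leaves two clusters, and removing low-call samples deals with the worst templates. The mapping deserves more thought, because platform and period coincide. If the panel and GATK named the same allele differently, we could mistake a persistent clone for two lineages.

How much disagreement would we need? A handful of consistently miscoded sites among 250 could push true clones below a strict cutoff, although a model allowing genotyping error would absorb a few. But we decoded the panel against known strain sequences, including the 3D7 reference used for alignment, which anchors both datasets to the same bases. We also have clonal groups spanning both periods. A strand or coding flip would affect those pairs too, and is very unlikely to manufacture near-perfect matches. Occasional allele-specific failures remain possible, but they are unlikely to explain why most groups appear in only one period. We can look for recurrent mismatches within the spanning groups to confirm that.

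Now let's draw two sampling windows on the board. A rare clone can circulate through both and be caught in only one, especially if the sites differ. That is quite likely, and it limits what we can say about absence.

So we can conclude that at least a few clonal lineages persisted, essentially intact at these markers, for at least the interval between their sampling dates. The rest are consistent with turnover through loss or recombination, but we cannot declare them extinct. We should report the spanning groups as a minimum, and use partial relatedness across periods to look for recombinant descendants of the others.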